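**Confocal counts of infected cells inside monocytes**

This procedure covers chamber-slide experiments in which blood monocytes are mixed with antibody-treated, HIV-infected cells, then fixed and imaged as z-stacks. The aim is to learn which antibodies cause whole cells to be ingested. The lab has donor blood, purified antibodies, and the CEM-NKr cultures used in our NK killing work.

A quick run with CEM-NKr could label a working antibody inactive. These cells can be killed by contact, but they are bigger than monocytes and probably too bulky to swallow.

1. Use activated primary CD4+ T cells as targets, because their smaller size favors engulfment. This choice matters most, and 10–40% infection suffices.
2. Treat them with 0.05–1 µg/mL antibody for 30 minutes at 37°C. Prepare irrelevant isotype and untreated chambers to reveal background.
3. Add three labeled monocytes per target and wait three hours, as ingestion is slow.
4. Wash and stain CD3 before fixing, permeabilizing, and staining p24, so that external targets are marked.
5. Score monocytes that fully surround a p24-positive cell lacking surface CD3 stain. Inspect the whole stack, since overlap can mimic uptake.
6. Subtract the isotype percentage from the test percentage to isolate the specific effect.
7. Image any proposed line alongside primary cells before believing its negatives. Findings vary among labs, and the size explanation remains an inference.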